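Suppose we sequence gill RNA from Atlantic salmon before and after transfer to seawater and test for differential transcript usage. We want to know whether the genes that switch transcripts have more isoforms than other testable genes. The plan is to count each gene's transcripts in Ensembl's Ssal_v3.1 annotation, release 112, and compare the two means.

Tabulate distinct transcripts per gene in the unfiltered GTF before averaging anything. In this annotation the counts stop at ten, so read ten as "ten or more".

To see what that can do to a mean, assume the pipeline keeps at most ten transcripts. This step is an assumption, since limited evidence or strict filtering could also make the counts run out.

A gene that would otherwise have T transcripts is then listed with min(T, 10). Genes below ten lose nothing to the cap. Among N genes, let a fraction p sit at ten, each missing e isoforms on average. The total lost is N × p × e, so the mean falls by p × e.

If e were 3, a set with p = 0.2 would lose 0.6 isoforms per gene, while a background with p = 0.05 would lose 0.15. The losses need not cancel.

The annotation supplies p but not e, so it cannot correct either mean. We will therefore label the last bin "10 or more" and report p for both the switching genes and the background.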